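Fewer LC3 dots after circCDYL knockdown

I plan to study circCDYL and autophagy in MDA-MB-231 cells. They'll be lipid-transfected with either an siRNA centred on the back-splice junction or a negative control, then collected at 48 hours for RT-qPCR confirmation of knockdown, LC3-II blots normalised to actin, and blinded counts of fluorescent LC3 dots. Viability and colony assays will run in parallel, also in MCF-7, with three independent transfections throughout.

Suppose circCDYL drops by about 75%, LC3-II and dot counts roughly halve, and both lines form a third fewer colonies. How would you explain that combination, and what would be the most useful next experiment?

LC3-II and LC3 dots both measure the standing pool of autophagic membranes. Their agreement makes a smaller pool convincing, but that pool could halve through either halved formation or doubled clearance. Reduced formation is the simpler explanation, although these measurements cannot separate the two.

The transfection lipid can itself stress endosomes and raise LC3-II. However, both arms receive it, so it is unlikely to create a twofold difference at matched doses. It mainly means that the baseline may be mildly stimulated autophagy.

The siRNA could also act on other RNAs. Each half of the junction occurs in linear CDYL, but a centred siRNA has only about ten contiguous matching bases there, generally too few for efficient cleavage. Linear CDYL is easily checked in the same RNA samples. Seed-mediated repression of unrelated transcripts is harder to exclude, and could recur in both lines, so firm attribution will eventually need a shifted junction siRNA or rescue. Nothing in these results specifically points to it.

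The likeliest reading is that circCDYL supports autophagosome formation and clonogenic growth, without yet showing that the lost autophagy causes the lost colonies. The most useful next experiment is a flux assay: treat control and knockdown cells with vehicle or roughly 100 nM bafilomycin A1 for the last two to four hours before the 48-hour harvest, ideally including the second siRNA. Less LC3-II accumulation after knockdown, the expected result, would confirm reduced formation, with higher p62 as support. Recovery to the blocked control level or above would instead indicate faster clearance.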